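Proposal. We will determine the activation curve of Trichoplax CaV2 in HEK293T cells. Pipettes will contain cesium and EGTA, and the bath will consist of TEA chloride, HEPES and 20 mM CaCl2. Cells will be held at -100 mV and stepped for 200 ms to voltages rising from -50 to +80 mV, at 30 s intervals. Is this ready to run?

Review. Contaminating potassium currents would be the standard objection, but cesium and TEA take care of them. I looked harder at the rising sequence, because a response that weakens each time it is evoked makes the end of any series look falsely small.

This channel can do that. When Ba2+ carries its current, successive responses shrink, for no known reason, even after 60 s rests. The curve is probably displaced negative unless each test is immediately preceded by 50 ms at -200 mV.

That decay requires Ba2+, however, and the proposed bath has none. Ca2+ currents through this channel are stable at the interval chosen, so early and late sweeps can be compared directly. A prepulse would stress the seals for no gain. Run the ordinary ascending steps from -100 mV, 30 s apart, as written.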